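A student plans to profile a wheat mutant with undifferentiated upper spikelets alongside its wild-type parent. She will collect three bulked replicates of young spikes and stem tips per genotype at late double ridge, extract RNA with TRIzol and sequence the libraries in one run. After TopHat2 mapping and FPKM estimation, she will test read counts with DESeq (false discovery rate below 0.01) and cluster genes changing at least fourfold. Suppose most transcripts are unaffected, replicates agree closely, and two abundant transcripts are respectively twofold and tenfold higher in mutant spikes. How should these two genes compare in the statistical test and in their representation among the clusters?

I first want to check what these tools assume about the material. Read mapping works most simply when each read has one clear genomic origin, whereas bread wheat has three closely related subgenomes. TopHat2 could assign some reads ambiguously or to the wrong homoeolog, diluting a change confined to one copy. But could that pull tenfold below fourfold? I would need an unchanged background more than twice the gene's own wild-type signal, since (10 + 2)/(1 + 2) equals four. That can happen for an awkward gene, but homoeologs usually have enough distinguishing bases, and nothing here points to such a case. The mutant and its parent also share nearly all their sequence, so mapping, length and GC biases should largely cancel.

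DESeq's normalisation relies on most genes being unchanged, which I am told is true. She is giving it read counts, as it requires, and sequencing everything together. Lifting twofold to fourfold would take a twofold scaling error between genotypes, and I see no likely source for that.

That leaves two separate selection steps. The test asks whether a difference is large relative to its uncertainty. Abundant transcripts have little counting noise, and if close replicates mean roughly 10% variation, a doubling is many standard errors from no change, even with three per genotype. The clustering filter asks only whether the change reaches fourfold.

I therefore expect both genes to pass the false discovery threshold of 0.01, with the tenfold gene generally having the smaller adjusted P value. Only the tenfold gene will enter the clusters on the strength of this spike comparison. The twofold gene will be significantly higher but excluded by the fourfold cutoff, so its absence from the clusters would not mean it is unaffected.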